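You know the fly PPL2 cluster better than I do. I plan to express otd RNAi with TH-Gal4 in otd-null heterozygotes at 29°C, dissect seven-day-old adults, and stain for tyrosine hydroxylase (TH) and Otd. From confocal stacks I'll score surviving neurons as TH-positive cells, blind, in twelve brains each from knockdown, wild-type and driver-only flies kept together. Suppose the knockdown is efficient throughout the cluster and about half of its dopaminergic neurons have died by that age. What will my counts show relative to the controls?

For a neuron to enter your count, it has to be present, contain enough TH to stain, and be recognisable as part of PPL2 in the stack. The step most worth considering is TH expression, because removing a transcription factor could leave a neuron alive but unstained. That would push your count below the true number of survivors. To turn a half-sized cluster into a quarter-sized one, however, half the survivors would have to fall below detection. TH staining is normally strong, so moderate dimming would not lose them, and nothing you describe indicates that these cells need Otd to keep TH on. Silencing is possible, but I would not build it into the prediction.

The opposite error would be counting dead neurons that still contain TH. Glia generally clear apoptotic neurons within hours to a few days, and their remnants look different from intact cell bodies. Only very recent deaths should contribute, which is unlikely to conceal a loss of half the cluster. Antibody penetration and the 29°C rearing are shared with the controls and should have little effect on the ratio.

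I would expect roughly half as many TH-positive PPL2 neurons in the knockdown as in wild-type and driver-only flies, with the two controls similar. As a rough illustration, six to eight cells per hemisphere would become three or four, depending on which subclusters you include, and the survivors should show little or no Otd. Image the full depth of the cluster and use the same boundaries throughout. Report the result as a loss of TH-positive neurons. If you later need to demonstrate death independently, a permanent lineage label or rescue with the caspase inhibitor p35 would provide that evidence.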